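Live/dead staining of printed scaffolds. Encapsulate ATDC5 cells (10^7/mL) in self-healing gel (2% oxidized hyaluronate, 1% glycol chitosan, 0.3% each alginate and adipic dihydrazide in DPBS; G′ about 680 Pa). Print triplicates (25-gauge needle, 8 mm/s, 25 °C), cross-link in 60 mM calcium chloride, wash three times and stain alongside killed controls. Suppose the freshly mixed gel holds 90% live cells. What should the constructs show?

Let's imagine that the killed controls stain perfectly and our viability figure is still wrong. Those controls show that we can detect dead cells that remain in the gel, but they cannot reveal cells torn apart in the needle and lost from the count. So we work back to extrusion.

A 25-gauge needle has a bore of about 0.26 mm. If the gel flows at around the print speed, the nominal wall shear rate is roughly 250 per second. G′ does not give us the flow stress directly, but a 680 Pa network of reversible imine and hydrazone bonds should yield and shear-thin, suggesting wall stresses of roughly hundreds of pascals to a kilopascal for a second or two. Substantial killing generally takes several kilopascals or more, and most cells travel away from the wall. We would expect to lose a few percent at most, with outright fragmentation rarer still.

Next we consider the calcium bath. At 60 mM, prolonged exposure could hurt, but minutes of cross-linking followed by three washes is routine for encapsulated cells. Any calcium phosphate formed with the DPBS is more likely to add slight haze than to change the count.

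We should therefore see predominantly live cells spread through the filaments, with scattered dead ones and viability of roughly 85–90%, close to the freshly mixed gel. The killed controls should show essentially only dead staining.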